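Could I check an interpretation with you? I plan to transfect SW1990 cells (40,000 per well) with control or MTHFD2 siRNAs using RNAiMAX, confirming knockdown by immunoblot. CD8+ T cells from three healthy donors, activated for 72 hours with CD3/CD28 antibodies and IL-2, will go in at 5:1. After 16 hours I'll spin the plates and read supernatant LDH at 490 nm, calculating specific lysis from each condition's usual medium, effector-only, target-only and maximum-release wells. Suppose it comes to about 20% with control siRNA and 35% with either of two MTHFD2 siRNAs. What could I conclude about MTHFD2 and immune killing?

LDH release does not reveal why a cell died, so the first question is whether MTHFD2 depletion kills SW1990 cells by itself. Here each siRNA condition has its own target-only and maximum-release wells. Death caused by knockdown alone is therefore subtracted, and differences in LDH content are normalised. To explain the result, an extra 15% or so of releasable LDH would have to appear in co-cultures without appearing in the matched target-only wells, which ordinary siRNA toxicity would not do. Agreement between two siRNAs also makes an off-target explanation unlikely.

A second possibility is that knockdown slows growth, leaving fewer targets and raising the true effector-to-target ratio. In a rough model where killing rate scales with that ratio, going from 20% to 35% lysis requires nearly twice the ratio, or about half as many targets. A modest growth delay over a short transfection would fall short of that. A deficit so large should also be obvious in the maximum-release readings, in which case equal numbers of viable targets should be replated before adding T cells.

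With broadly comparable maximum release and the same direction of effect across donors, the straightforward reading stands: reducing MTHFD2 makes SW1990 cells more susceptible to killing by activated CD8+ T cells in vitro, by about 15 percentage points or 1.75-fold. This supports a role for MTHFD2 in the resistance of these cells to cytotoxic attack. Because the effectors are polyclonally activated cells from unrelated donors, the conclusion concerns general susceptibility to killing, and it leaves tumour-antigen recognition and the responsible pathway open.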